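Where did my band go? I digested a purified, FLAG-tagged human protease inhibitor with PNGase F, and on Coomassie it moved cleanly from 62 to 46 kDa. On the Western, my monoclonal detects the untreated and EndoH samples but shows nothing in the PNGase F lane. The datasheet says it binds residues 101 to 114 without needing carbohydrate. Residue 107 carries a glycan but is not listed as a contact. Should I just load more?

This pattern can arise because PNGase F alters the peptide as it removes sugar, turning glycosylated asparagine into negatively charged aspartate. At 107, that change sits inside your epitope and could disrupt binding without being a listed contact. EndoH leaves the asparagine in place, and Coomassie stains the protein either way.

Before loading more, probe a duplicate blot for FLAG. A band at 46 kDa shows that your monoclonal has lost recognition, while another blank points toward transfer. The charge remains only a likely cause until you compare binding to peptides containing each residue at 107.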